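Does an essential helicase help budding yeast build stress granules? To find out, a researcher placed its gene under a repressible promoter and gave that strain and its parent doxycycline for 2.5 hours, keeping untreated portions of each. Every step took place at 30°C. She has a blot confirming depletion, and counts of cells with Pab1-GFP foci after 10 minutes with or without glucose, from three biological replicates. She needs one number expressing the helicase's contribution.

Begin with what produces a count. Some cells have foci while fed, and starvation adds more. For each culture, the response is therefore:

I = percentage with foci when starved − percentage with foci when fed.

That response depends both on the protein and on whatever was done to remove it. When removal means an hour at 37°C, as it often does for temperature-sensitive alleles, the heat can suppress granules in every strain. Little response then remains to be lost, and the heating must be cut back.

Here doxycycline removed the protein at a constant 30°C. There is no heat contribution, and this length of drug treatment is compatible with granule formation. The ordinary comparison follows directly.

The parent measures any effect of the drug alone:

P = I(untreated parent) − I(treated parent).

The repressible strain measures that effect plus depletion:

R = I(untreated repressible strain) − I(treated repressible strain).

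Calculate R − P for each replicate and report its mean with a confidence interval. A clearly positive value supports a role for the helicase. Her existing data are suitable as collected.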